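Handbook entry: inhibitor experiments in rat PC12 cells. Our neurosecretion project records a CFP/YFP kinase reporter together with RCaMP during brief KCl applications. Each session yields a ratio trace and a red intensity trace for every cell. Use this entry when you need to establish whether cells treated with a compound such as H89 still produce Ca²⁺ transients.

1. Prepare sister dishes with RCaMP and high-affinity YC-Nano50, because RCaMP alone can miss surviving transients, as in H89-treated MIN6 cells.
2. Exclude the kinase reporter from these dishes, since its colors match YC-Nano50's.
3. Pulse identically with and without continuous drug. Confirm that both indicators follow untreated pulses, because MIN6 behavior may not transfer.
4. Score reversible, pulse-locked YC-Nano50 ratio rises above buffer-only controls, which reveal exchange artifacts. These establish persistence even when RCaMP is flat.
5. Before reporting none, exclude resting saturation, which also flattens YC-Nano50.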